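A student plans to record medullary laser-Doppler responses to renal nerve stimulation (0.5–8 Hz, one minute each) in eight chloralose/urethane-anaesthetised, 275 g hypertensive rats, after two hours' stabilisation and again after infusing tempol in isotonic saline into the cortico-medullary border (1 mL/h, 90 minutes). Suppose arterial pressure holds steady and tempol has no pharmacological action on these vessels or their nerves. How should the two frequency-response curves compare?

The two curves should be essentially superimposable, within measurement scatter. Both should show little change in medullary perfusion at 0.5 Hz and progressively larger falls towards 8 Hz.

Raising the frequency releases more noradrenaline and constricts the vessels supplying the medulla more strongly. With arterial pressure steady and tempol inactive, neither the driving pressure nor this response has reason to change.

Putting 1.5 mL of saline into a kidney weighing roughly a gram might seem enough to compress vessels or dilute the transmitter. For that to happen, however, fluid would have to accumulate. It arrives at only about 17 µL/min, roughly 0.3% of that kidney's blood flow of around 5–6 mL/min, and is continuously removed by capillaries and lymphatics. It is also isotonic, and the total is a modest maintenance volume for an anaesthetised rat. Appreciable swelling or dilution is therefore unlikely.

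Expressed as percentage falls from the baseline preceding each train, the paired responses of the eight rats should show no systematic shift in threshold, slope or size at 8 Hz.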